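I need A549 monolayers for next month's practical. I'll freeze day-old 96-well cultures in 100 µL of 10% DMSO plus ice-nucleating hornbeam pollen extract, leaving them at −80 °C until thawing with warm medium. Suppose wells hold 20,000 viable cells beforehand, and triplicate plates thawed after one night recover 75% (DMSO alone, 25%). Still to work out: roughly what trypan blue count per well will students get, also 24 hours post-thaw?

The overnight trial gives 20,000 × 0.75 = 15,000 viable cells per well with pollen extract, compared with 5,000 for DMSO alone. Those counts were taken 24 hours after thawing, so they already include delayed death, detachment and any regrowth. No extra doubling needs adding.

What changes for the practical is storage time, from one night to about a month. At −80 °C, the concentrated solution between ice crystals is still above its glass transition, so slow deterioration is possible. For a robust line such as A549 in 10% DMSO, though, this mainly matters over many months or with repeated warming. Most of the injury occurs during freezing and thawing, which the class plates will go through once, just as the trial plates did. The extract's benefit comes from limiting supercooling as the wells freeze, so it does not wear off in storage. A few weeks sealed at the back of a stable freezer should cost little extra.

For counting, one trypsinised well resuspended in 50 µL gives about 3 × 10⁵ viable cells/mL. After mixing 1:1 with trypan blue, that is around 15 unstained cells per large haemocytometer square, so students should count all nine squares and expect some scatter from handling.

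The planning figure is roughly 15,000 viable cells per well at 24 hours after thawing, perhaps slightly fewer.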